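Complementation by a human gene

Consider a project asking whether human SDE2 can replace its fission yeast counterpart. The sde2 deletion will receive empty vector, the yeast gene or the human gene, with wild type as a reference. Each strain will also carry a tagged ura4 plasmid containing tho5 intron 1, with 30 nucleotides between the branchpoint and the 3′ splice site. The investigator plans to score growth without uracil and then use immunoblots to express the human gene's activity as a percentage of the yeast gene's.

A percentage of rescue depends on a measurable gap between the positive and negative controls. The 30-nucleotide reporter suits the growth test, but it gives little product even in wild type. On a blot, full rescue and no rescue could both look almost blank.

Transform a parallel set of strains with a version spaced at about 21 nucleotides. This intermediate reporter shows the protein difference more clearly, although the deletion also grows without uracil when carrying it. Include wild type with a 9–12-nucleotide version as a detection control.

Measure bands within the linear range, subtract background and normalize to loading. With H for the human gene, Y for the yeast gene and V for empty vector, calculate

rescue (%) = 100 × (H − V) / (Y − V).

The intermediate reporter matters because a denominator close to the background noise makes this value meaningless. Score growth rescue with the 30-nucleotide plasmid after three days at 30°C, and take the percentage from the 21-nucleotide blots.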